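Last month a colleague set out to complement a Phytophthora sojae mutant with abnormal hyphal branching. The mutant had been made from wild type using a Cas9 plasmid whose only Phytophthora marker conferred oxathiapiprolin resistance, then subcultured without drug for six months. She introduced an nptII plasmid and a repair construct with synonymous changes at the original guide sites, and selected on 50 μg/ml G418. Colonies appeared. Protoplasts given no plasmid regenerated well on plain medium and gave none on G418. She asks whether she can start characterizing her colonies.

She can go ahead. A second transformation calls for extra care when the recipient already carries nptII from the first. That copy often falls silent during drug-free subculture. If silencing is complete, G418 can be used again, but if some transcript and weak growth remain, many untransformed cells come through as false positives. Such recipients have to be screened by growth and RT-PCR beforehand.

Her first round used only the oxathiapiprolin marker. The mutant therefore had no nptII to silence, and its six months off drug have no bearing on G418 selection. Further passaging or testing the recipient for nptII transcript would tell her nothing. This is an ordinary first use of G418, and her controls show that the protoplasts were viable and that the drug stopped untransformed cells.

The remaining work is routine.

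1. She should transfer the colonies to fresh G418 plates and regard them as probable transformants.
2. She should purify each through a single zoospore, because a primary colony can contain genetically different nuclei.
3. She should genotype the purified lines across both junctions, check for a remaining deletion allele, and sequence the restored region. Resistance alone does not show that the intended replacement occurred. Her synonymous changes already guard against cutting by any persisting Cas9 and original guide.
4. She should measure the restored transcript against wild type in growing hyphae, or whichever stage normally expresses it, since a correctly placed gene can still be silent.
5. She should score branching in the expressing lines beside the mutant and wild type, all on the same drug-free medium.

If she ends up short of lines, this batch will tell her how many more colonies to pick. She should divide the number of additional lines wanted by the product of the fraction correctly edited and the fraction of those that express the gene.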